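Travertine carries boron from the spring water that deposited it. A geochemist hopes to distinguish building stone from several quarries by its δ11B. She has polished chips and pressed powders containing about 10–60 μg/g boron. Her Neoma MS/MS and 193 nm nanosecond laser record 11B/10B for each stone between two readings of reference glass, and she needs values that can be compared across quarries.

The usual approach is to adjust the sample beam until signal or ablated mass resembles that of the glass, but changing the diameter can itself change the measured ratio.

Write each measured ratio as r = kR, where R is the true ratio and k is the combined laser and spectrometer bias. Bracketing gives

R_calculated = (r_stone/r_glass) × R_glass = (k_stone/k_glass) × R_stone.

The δ11B error is therefore about 1000 × (k_stone/k_glass − 1)‰, which vanishes when the two factors agree.

If plasma loading controlled k, wider sample beams would lower δ11B, as on older instruments, and equal masses would cancel the error. On this system, however, δ11B rises once the sample beam exceeds the glass beam. The factors agree best at equal diameters, even for pellets that ablate about twice as fast as glass.

It follows that she should choose one diameter from her lowest-boron stone and apply it to everything, within 10 μm, holding fluence, repetition rate and mode constant.

This behaviour is empirical and thinly documented, so she should verify that measured minus accepted δ11B is zero within combined uncertainty for both solid and pressed carbonate standards.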